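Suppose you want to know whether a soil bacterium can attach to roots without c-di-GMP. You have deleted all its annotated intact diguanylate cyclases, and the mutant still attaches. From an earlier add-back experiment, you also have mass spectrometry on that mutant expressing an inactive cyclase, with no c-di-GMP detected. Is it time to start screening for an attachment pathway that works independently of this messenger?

First measure c-di-GMP and attachment in the mutant carrying empty vector. That is your baseline. Run it beside both active and inactive add-backs and wild type with empty vector, all grown alike. A dead cyclase can itself push a nearly normal pool below detection, so your attaching cells may have plenty. Where would it come from? Possibly a pseudogene with its catalytic domain intact beyond a premature stop. If a pool remains, delete such candidates and remeasure. The evidence is thin and varies between labs, so check your own organism before screening.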